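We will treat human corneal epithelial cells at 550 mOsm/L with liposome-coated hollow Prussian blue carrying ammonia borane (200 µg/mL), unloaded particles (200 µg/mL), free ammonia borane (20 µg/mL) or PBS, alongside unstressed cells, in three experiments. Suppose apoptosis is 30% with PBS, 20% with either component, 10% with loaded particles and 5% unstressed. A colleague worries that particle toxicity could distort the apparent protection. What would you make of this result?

I'd start with the direction in which toxicity would push these numbers. Hyperosmotic stress raises apoptosis from 5% to 30%. If the particles also injured the cells, they would add to that, making protection look smaller. Yet unloaded particles at the full 200 µg/mL bring apoptosis down to 20%, so any harm is already outweighed by benefit. The loaded group sits only five points above unstressed cells, which leaves little room for a large toxic contribution.

Could toxicity instead create false protection? That would require damaged cells to vanish from the measurement, through detachment or through necrosis that goes uncounted. To turn 30% into 10% by selectively losing apoptotic cells, I'd need to lose roughly three quarters of them, or over a fifth of the whole culture, and specifically in the loaded group. That should be noticeable, and nothing described suggests it. Lipid-coated Prussian blue is generally well tolerated, and its peroxide and superoxide scavenging offers a straightforward reason for the benefit. Hydrogen released from ammonia borane plausibly adds to it. Collecting floating cells with the attached ones, as usual, covers most of this concern.

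So I'd read the result as real protection, with the loaded particles performing best. Of the 25 percentage points of apoptosis caused by stress, each component alone prevents 10, or 40%, and the loaded formulation prevents 20, or 80%. That fits both components contributing, though the effects are additive on this scale and I wouldn't claim synergy. I'd tell my colleague that particles on unstressed cells would be useful for a separate safety claim, but toxicity is an unlikely explanation for this pattern and would, if anything, lead us to understate the protective action.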